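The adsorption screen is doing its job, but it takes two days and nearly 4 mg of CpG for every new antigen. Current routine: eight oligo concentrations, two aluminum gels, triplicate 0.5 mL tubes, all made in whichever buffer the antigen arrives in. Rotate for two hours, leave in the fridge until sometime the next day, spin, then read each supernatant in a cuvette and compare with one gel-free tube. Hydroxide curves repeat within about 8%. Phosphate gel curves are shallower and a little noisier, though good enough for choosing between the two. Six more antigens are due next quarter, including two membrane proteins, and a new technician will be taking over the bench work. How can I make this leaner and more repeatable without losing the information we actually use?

I would run five concentrations on both gels in duplicate 150 µL mixtures, using one standard buffer. Keep your CpG-to-aluminum ratios, choosing one low point, three around the bend and one near saturation. Even with a gel-free control at every concentration, that should take under 1 mg.

Exchange antigens into something like 10 mM histidine, 150 mM NaCl, pH 6.5, provided they tolerate it. Incoming buffers confound comparisons, especially phosphate, which competes with CpG. Shallower phosphate gel curves are expected because that surface is negatively charged.

Rotate for one hour at room temperature, spin for five minutes at 10,000 × g, and read immediately on a microvolume spectrophotometer or UV plate. Include an antigen-plus-gel blank, since protein also absorbs at 260 nm. First run one familiar antigen both ways. If binding falls short, return to two hours, and if scatter rises, try 250 µL.

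For the membrane proteins, match detergent across sample and control tubes and read gel-free controls before and after spinning, because precipitation looks like adsorption. LDAO, even as carryover, may precipitate unbound CpG without visible cloudiness, inflating apparent binding to phosphate gel especially. This may not happen in every buffer, so check that spun gel-free controls match a detergent-free CpG reference before fitting curves. If they read low, reduce or replace the LDAO. DDM is a good choice, whereas Triton X-100 interferes with UV readings.

Have the new technician do the old-versus-new comparison as training, with a fixed worksheet, and include an antigen-free hydroxide reference in every run. Resuspend the gel before each transfer, since settling quickly spoils small-volume replicates.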